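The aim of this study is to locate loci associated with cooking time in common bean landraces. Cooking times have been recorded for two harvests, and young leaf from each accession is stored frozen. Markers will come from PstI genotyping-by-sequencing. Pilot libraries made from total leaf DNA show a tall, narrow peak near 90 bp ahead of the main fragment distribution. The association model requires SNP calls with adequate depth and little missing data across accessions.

Deplete organelle DNA before building the production libraries. Wash ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the nuclear pellet. Then use two-step PCR with long primers, annealing and extending at 72°C. Although it resembles primer dimer, the 90 bp product probably arises from mitochondrial DNA and competes with the fragments needed for SNP calling. Size selection alone only hides that competition. Partial primer annealing is the inferred cause, so confirm on unselected libraries that the peak falls while the broad distribution persists.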